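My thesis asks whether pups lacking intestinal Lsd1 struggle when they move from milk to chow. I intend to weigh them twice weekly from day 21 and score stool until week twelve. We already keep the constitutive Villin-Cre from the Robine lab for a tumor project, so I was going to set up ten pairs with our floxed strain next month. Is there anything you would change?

Use JAX 021504 as your driver, and confirm full deletion before filling those cages. Although both strains are called Villin-Cre, yours can leave a tenth to two fifths of the lining expressing LSD1. That remnant probably carries pups through weaning, so you could miss the faltering growth and later diarrhea expected when all of it is gone.

Two generations will get you there. Pair the imported mice with your floxed strain, then return Cre-carrying fl/+ offspring to fl/fl mates. One pup in four will be a knockout, and another will be a Cre-negative fl/fl control.

Take several early knockouts for LSD1 immunostaining of Swiss rolls from duodenum through colon, since genotyping cannot reveal patchiness. Look for labeled stroma and an essentially zero ratio of labeled to total crypts in each region. Not every lab sees the same behavior, so let that count decide whether you proceed.

Also move your first weighing to day 14 or earlier, because the gap may open before day 21, and rescore the crypts when you finish.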